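A dab of yeast paste laced with Erwinia bacteria soon drives fruit fly larvae away, provided that it rests on nutrient agar. On plain agar they stay, probably because the bacteria lack the nourishment to make repellent cues. A background stripped down for a cleaner measurement can thus erase the thing being measured.

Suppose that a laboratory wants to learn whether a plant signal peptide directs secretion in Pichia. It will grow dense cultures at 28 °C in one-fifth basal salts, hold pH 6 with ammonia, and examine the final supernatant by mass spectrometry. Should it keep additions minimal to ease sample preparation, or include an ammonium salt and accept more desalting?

This background, too, has been thinned for the analyst's convenience, and an undersupplied organism can give a false negative. The salts stand in for the plain agar, and the secreted protein for the repellent. A working signal peptide could be declared useless.

Unlike the missing cue, however, the protein may be made and then destroyed. Diluted salts contain less acid, so less ammonia enters when the pH is first set. Proteolysis can later begin without warning and leave no product, probably because the cells run short of nitrogen. Daily testing may miss the whole episode, and feeding afterwards cannot restore what was digested.

Take the second option. Add about 5 g/L ammonium chloride before setting the pH, save supernatant every few hours, and desalt those samples for analysis.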